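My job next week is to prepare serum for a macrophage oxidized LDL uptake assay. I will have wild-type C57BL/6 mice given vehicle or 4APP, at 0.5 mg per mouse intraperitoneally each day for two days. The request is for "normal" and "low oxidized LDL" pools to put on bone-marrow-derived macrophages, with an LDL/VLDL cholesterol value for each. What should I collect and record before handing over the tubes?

The "low" label needs its own evidence. I can expect this regimen to cut LDL/VLDL cholesterol in half, but LDL recovered from these mice is close to twice as oxidized for a given amount of protein. Multiplying the two implies that both pools could hold much the same oxidized LDL. Cholesterol will tell me only that the injections worked, and similar uptake could then be badly misread.

At the bleed, I'll therefore reserve antioxidant-protected plasma from each donor. My first candidate for a depletion criterion is oxidized LDL per plasma volume, measured by capturing apoB and probing oxidized phospholipids with E06. I'll use identical volumes and one shared dilution within the linear range. Overloading the wells or dividing by apoB would give me oxidation per particle, when I need the total.

Then I'll compare the percentage drops from vehicle. There is no validated pass mark, but if E06 drops distinctly less than cholesterol, the cholesterol value oversells the depletion. I'll label the tubes "4APP" and "vehicle" and hand over both measurements with them.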